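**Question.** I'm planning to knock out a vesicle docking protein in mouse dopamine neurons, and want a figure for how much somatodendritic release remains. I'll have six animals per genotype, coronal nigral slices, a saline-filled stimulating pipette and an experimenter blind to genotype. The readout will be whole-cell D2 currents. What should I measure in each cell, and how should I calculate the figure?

**Best answer.** Start with the fact that your stimulus reaches further than your knockout. A stimulus that spills onto another pathway can preserve a response and make the missing component seem partly dispensable. Mycologists see this pattern with the fungicide fludioxonil: low doses need a particular sensor to trigger a stress response, but very high doses can get around it, by a mechanism still unknown.

In your slices, the extra pathway has been identified. Electrical pulses recruit norepinephrine axons, whose transmitter activates D2 receptors. That small addition to the control current can be around half of the knockout current, so a raw ratio comes out too high.

In both genotypes, average three peaks at baseline, three after about eight minutes in 1 µM UK14,304, and three after a similar time in 1 µM idazoxan. The first drug suppresses the axons through α2 receptors, and reversal by the second excludes rundown. Average within mice, then report 100 × mean knockout amplitude in UK14,304 / mean control amplitude in UK14,304.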